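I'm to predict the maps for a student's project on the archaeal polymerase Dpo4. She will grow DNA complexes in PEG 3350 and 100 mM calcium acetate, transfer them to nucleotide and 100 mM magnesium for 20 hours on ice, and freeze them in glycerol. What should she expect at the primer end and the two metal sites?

This experiment starts a reaction by trading an inhibitor for an activator. It's easy to read progress as proof that the trade is complete, but brief visits by an activator can leave permanent product while the inhibitor remains the usual resident.

She may well see an extended primer and magnesium at nucleotide-binding site B, and so overestimate magnesium at catalytic site A. Polymerase lambda can show both signs with A still roughly 70-80% calcium after a day's soak. No cause is established, and Dpo4 may exchange fully, so I can't promise her a number.

I'll tell her to allow for leftover calcium and test that first. She should refine A by itself from 0.7 calcium and 0.3 magnesium, with combined occupancy no higher than one and B-factors near the ligands'. Retained calcium should also give an anomalous peak, whose absence counts only if phosphorus or sulfur peaks show.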